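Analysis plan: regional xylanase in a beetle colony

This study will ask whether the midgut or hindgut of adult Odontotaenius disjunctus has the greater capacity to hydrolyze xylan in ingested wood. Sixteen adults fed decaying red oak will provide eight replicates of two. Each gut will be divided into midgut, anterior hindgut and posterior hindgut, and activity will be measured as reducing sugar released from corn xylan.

The primary outcome will be xylanase activity in the luminal contents per gram of beetle. Whole-segment values are unsuitable because the wall fraction supplies about four-fifths of the midgut total in these adults. It lifts the midgut into first place even though the combined hindgut contents are about twice as active as the midgut contents.

Each segment will be slit in buffer matched to its pH, and the midgut's peritrophic membrane will be opened. Contents will be collected with their wood particles, sonicated and centrifuged. We will assay the supernatant and an extract of the washed pellet and add the two, since discarding the wood would forfeit about half the anterior hindgut's luminal activity.

Within each replicate, we will calculate anterior hindgut plus posterior hindgut minus midgut. We will report the mean of the eight differences with its confidence interval, as a comparison of enzyme capacity. Actual digestion also depends on how long wood stays in each region.

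Walls will be assayed as a secondary outcome, and the contents alone will determine the ranking.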